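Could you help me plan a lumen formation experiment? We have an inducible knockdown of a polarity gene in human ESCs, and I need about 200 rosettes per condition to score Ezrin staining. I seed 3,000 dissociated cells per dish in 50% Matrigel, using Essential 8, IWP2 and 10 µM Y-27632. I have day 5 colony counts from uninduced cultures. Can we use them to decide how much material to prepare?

What stands out is that your isolated cells have no albumin, since Essential 8 contains none. Under those conditions, Y-27632 alone leaves many dying before they can build a lumen. Supplement the suspension and overlay with 1% (w/v) serum albumin for the first day, keeping your 10 µM Y-27632 and IWP2. Survival should approach what 10% CloneR provides. This has worked unevenly across labs, so verify it in uninduced cells with triplicates of either additive, the pair, and CloneR. Then divide 200 by the new rosette yield per dish.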